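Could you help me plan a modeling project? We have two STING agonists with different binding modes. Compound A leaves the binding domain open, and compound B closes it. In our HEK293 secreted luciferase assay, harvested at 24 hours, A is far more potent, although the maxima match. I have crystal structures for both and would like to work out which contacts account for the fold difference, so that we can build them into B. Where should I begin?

Begin by finding out whether there is a fixed difference to explain. Your reporter accumulates, so a slower compound can go on gaining apparent potency long after a faster one has nearly stopped. The gap could be tens of times different at another harvest, and you might credit contacts with something that depends on your schedule. Matching maxima offer no protection.

1. Titrate both compounds side by side and read them at 8 and 24 hours. Leave room in the dilutions for a 100-fold EC50 shift, and make sure the 8-hour signal defines a top and a bottom.

2. Calculate R = EC50_B/EC50_A at each harvest and S = EC50(8 h)/EC50(24 h) for each compound. Between harvests, R is multiplied by S_A/S_B.

3. Repeat on independent days and test whether log(S_A/S_B) differs from zero. If so, add harvests to learn whether R levels off.

4. Blot for phosphorylated STING over the first several hours, normalizing to a loading control. Give each compound at its own EC80, and write down which harvest defined it. A shared concentration would confuse strength of stimulation with speed.

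5. If the shifts are alike, take one ratio forward for that window. Otherwise, label each ratio with its time and do not fit your model to either as the true value. Until then, say that the 24-hour gap could be very different at other times.

Should A prove slower, that alone will not implicate its binding mode. It has been proposed that a partly inhibited STING assembly delays agonists that leave the domain open, but this is unproven. A will also be much more dilute at its EC80, and may simply bind or build up in cells slowly. The evidence for large shifts is too narrow to predict a ligand class, so let your own time course decide what needs modeling.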